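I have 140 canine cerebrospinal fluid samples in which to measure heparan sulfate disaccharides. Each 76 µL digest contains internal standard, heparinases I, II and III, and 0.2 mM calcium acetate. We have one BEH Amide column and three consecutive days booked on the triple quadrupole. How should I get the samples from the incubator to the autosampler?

Free calcium survives heating and ultrafiltration, and even dilute calcium digests reportedly spoil BEH Amide separation quickly, letting isomers merge. Protect the column by adding 4 µL of 50 mM EDTA to each finished digest, giving 2.5 mM. Do likewise for calibrators and blanks. Then heat at 95 °C for 10 minutes, centrifuge, filter and dilute 1:1 with acetonitrile. Use 30 kDa regenerated cellulose, as polyethersulfone and polypropylene plates can introduce polymers. Calcium's role is presumed from one laboratory's experience, so verify resolution with pooled controls across all three days.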